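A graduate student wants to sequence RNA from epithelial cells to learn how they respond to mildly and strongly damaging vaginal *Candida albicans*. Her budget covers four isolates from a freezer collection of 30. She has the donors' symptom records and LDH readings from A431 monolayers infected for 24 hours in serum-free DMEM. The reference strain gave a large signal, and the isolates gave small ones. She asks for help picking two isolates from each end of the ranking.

**1. Can she choose the four from her existing readings?**

She should not rely on them. Epithelial injury depends on hyphae and their toxin, candidalysin, and serum-free DMEM supports little filamentation in most vaginal isolates. Her ranking may therefore be mostly noise, and the sequencing would compare arbitrary groups. The large reference signal does not validate it, because that strain filaments unusually well. She needs to measure damage again in RPMI-1640.

**2. How should she obtain a usable ranking?**

She should seed about 5 × 10⁴ cells per well in 96-well plates, grow them to confluence in RPMI with 10% serum, and serum-starve them overnight in RPMI. Next, she replaces the medium with 100 µL of serum-free, phenol red-free RPMI and adds yeasts in another 100 µL of it. The dose is one yeast per 100 cells, or 500 yeasts for 5 × 10⁴ cells. Serum stays out because it raises background LDH and produces hyphal clumps.

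Every plate needs uninfected and reference wells. After 24 hours at 37°C in 5% CO₂, she centrifuges gently, collects the supernatant, and measures LDH. Relative damage is 100 × (isolate − uninfected)/(reference − uninfected). Typical isolates reach roughly a tenth to a third of the reference.

**3. What should she confirm before paying for sequencing?**

These conditions rest on limited evidence from one cell line, so she should begin with several isolates. Uninfected monolayers must tolerate the medium change, infected wells should contain hyphae, and isolate signals should repeatedly clear background. She can then test the collection and select isolates that stay high or low across independent experiments.

Neither symptoms nor the proportion of hyphae can replace those measurements. IL-8 release and expression of the candidalysin gene, *ECE1*, can support her choices. However, measuring IL-8 in the old DMEM supernatants is unlikely to help, since that response also depends on candidalysin.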